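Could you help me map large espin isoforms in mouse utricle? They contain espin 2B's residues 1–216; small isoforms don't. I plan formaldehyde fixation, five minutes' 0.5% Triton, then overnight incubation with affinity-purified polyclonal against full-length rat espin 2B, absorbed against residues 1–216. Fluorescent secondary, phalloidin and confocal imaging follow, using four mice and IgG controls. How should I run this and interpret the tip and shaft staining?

I'll start with which antibodies end up on the tissue. A polyclonal raised against full-length espin 2B should recognize both residues 1–216, which distinguish the large isoforms, and the remaining C-terminal region, which is shared with the small ones. Absorbing against 1–216 removes the first group. What remains binds the shared region, including the actin-bundling module, so the absorption discards exactly the specificity I need.

Could the small isoforms be scarce enough to ignore? I doubt it, because they are established components of stereocilia, where espins cross-link actin along the core. They could account for much of the shaft signal, and a tip signal would not identify an isoform either. IgG controls would look clean, since this is real binding to espin.

I also wonder about espin-like protein, a paralog found at stereocilia tips. Cross-reaction would require conserved epitopes, so it is less certain than the small-isoform problem, but it could matter for a faint tip signal and is easy to check in transfected cells.

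So I wouldn't map large isoforms with this reagent. It will give essentially pan-espin staining, probably along the shafts with some at the tips. I would instead pass the unabsorbed antibody over immobilized residues 1–216 and keep the bound, eluted fraction, or recover it from the absorption column if that still exists. I'd confirm that it detects espins 1 and 2 but not small espins or espin-like protein, and that the 1–216 fragment blocks staining. Then I'd use the planned fixation, Triton and phalloidin protocol, with the absorbed antibody on parallel samples as a pan-espin comparison. With the validated fraction, tip or shaft signal can be assigned to large isoforms as a group, although weak shaft staining could partly reflect poor access to the packed core.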